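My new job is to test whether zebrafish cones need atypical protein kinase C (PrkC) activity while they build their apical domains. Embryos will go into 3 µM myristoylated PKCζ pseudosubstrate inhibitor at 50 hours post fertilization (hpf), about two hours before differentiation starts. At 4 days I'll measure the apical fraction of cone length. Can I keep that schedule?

Starting so late would worry me with a caged prkci morpholino, where informal experience suggests that uncaging from about 42 hpf achieves little. But this peptide inhibits the kinase directly, and treatment from 50 hpf works, lowering the apical fraction by about 40%. Moving it to 24 or 36 hpf would kill the embryos within hours. I'll run DMSO and non-myristoylated peptide controls and look for healthy larvae with smaller apical domains than either control. The inhibitor goes in at 50 hpf as planned.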